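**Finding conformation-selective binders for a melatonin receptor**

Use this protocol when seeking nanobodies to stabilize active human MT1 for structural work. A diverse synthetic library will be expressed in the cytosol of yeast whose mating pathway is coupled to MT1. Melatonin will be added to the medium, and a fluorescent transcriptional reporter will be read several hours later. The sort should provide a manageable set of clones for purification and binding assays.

1. **Plan to collect both bright and dim cells.** It is tempting to take only dim ones, because active-state binders compete for the G protein pocket. Yet related cytosolic nanobodies amplify a mutant angiotensin receptor's agonist response by roughly two- to tenfold or more in yeast that secrete agonist, with no basal increase. AD101 does the opposite to the adenosine A2A receptor and abolishes its response. Neither result settles the direction for MT1.

2. **Do not predict direction from surface abundance.** The angiotensin receptor enhancers might work by helping receptor reach the surface, but A2A also has little surface signal and is still inhibited.

3. **Test a known active-state MT1 binder if one is available.** Express it and an irrelevant nanobody separately in the screening strain and format. Compare density-corrected fluorescence at zero, intermediate and maximal melatonin. If they match, check binder expression and the melatonin response. A clear shift tells you which tail to use for that binder's relatives, but does not predict unrelated library members.

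4. **Sort the diverse library into two separate pools.** Separation lets each tail receive the right cleanup. If step 3 showed enhancement, use the dose that best distinguished binder from control. Set the bright gate to admit twofold increases, so that modest enhancers survive.

5. **Re-sort the bright pool without melatonin and keep baseline cells.** This is meant to remove cells that glow regardless of agonist. The two-sort approach is reasoned from individual clones and has yet to be validated on libraries.

6. **Remove dim clones lacking receptor or reporter.** They are dark for reasons unrelated to binding.

7. **Retest each candidate against the control.** Accept reproducible brightening even without extra surface receptor, since requiring that could reject real binders.

8. **Purify confirmed hits from either pool.** Choose those that leave an unrelated receptor alone and raise MT1's agonist affinity, as expected of a specific active-state binder.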